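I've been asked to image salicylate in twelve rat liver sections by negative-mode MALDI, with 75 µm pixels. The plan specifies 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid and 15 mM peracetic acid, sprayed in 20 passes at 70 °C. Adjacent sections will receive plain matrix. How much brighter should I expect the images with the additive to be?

We are adding a promoter to something that must organise itself as it dries, and assuming that a substantial dose will help. Formation steps often have a best setting, beyond which extra push produces the wrong structure. I remember that light-curable peptide fibres can polymerise less when acid forces them to assemble more strongly, probably because their packing no longer suits the reaction.

Here the push is the oxidant, and the structure is the layer of matrix crystals. If we've overshot, the images will be dimmer and we'll write off a useful additive.

For this recipe, 15 mM is indeed too much. Signal roughly doubles near 5 mM, barely changes at 1 mM, and is below the plain control by 10 mM. Larger, patchier crystals are probably part of the reason. So I expect a loss.

Before using the twelve sections, I'll spot untreated liver with 1 mM salicylate and compare plain matrix with 2, 3.5, 5 and 7 mM, three times each. Bigger jumps could miss the window. I'll check the on-tissue crystals with polarised light and keep a fine, uniform coating that lifts m/z 137.02 beyond the replicate scatter.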